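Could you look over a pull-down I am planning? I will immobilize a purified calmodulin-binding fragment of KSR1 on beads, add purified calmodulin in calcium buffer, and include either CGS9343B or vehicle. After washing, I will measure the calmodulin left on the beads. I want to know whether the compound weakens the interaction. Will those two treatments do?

Yes, they will. Extra conditions matter in fibroblasts overexpressing KSR1, where EGF drives calmodulin out of the complex and this drug prevents the loss, leaving more complex than vehicle does. Your tubes hold two purified proteins, so there is no stimulus-triggered release for the compound to block.

Keep calcium present through the washes, match the solvent concentration, and subtract the background on empty beads. Express retained calmodulin relative to immobilized fragment. Go ahead with drug against vehicle, and read a reproducible decrease as weakened binding.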